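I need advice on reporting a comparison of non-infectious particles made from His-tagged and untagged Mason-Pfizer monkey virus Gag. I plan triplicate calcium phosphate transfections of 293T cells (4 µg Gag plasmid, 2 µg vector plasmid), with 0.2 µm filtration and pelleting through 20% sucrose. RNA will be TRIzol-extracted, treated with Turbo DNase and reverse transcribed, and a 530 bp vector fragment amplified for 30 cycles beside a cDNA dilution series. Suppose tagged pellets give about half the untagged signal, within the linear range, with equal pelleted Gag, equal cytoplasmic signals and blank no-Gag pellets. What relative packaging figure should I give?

Let's follow the vector RNA from cell to band. It is transcribed, exported, packaged, released, pelleted, extracted and amplified. Equal cytoplasmic signals indicate a similar supply, and equal pelleted Gag gives us the same denominator. Losses during filtration and pelleting remove particles along with their RNA, so normalising to Gag largely covers them.

Could we be amplifying plasmid instead? Calcium phosphate transfection leaves plenty in the medium, and some could survive the cleanup. To distort a twofold difference, it would have to supply a sizeable share of the band. But the no-Gag pellets come from cells given the same vector plasmid and go through the same steps, and they are blank. That argues against both DNA carryover and vector RNA released in vesicles. A reaction without reverse transcriptase would confirm this and is most useful for the cytoplasmic samples, which the pellet blank doesn't cover.

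Could thirty cycles compress the difference? It could near the plateau, but our dilution series places both signals in the linear range. Both samples also contain the same 530 bp target, so reverse transcription and amplification efficiencies should cancel.

We can therefore report a relative packaging efficiency of about 0.5, or 50% of untagged Gag. For each transfection, we read the pellet signal off the dilution curve, divide by the cytoplasmic signal and pelleted Gag, and set the untagged mean to one. We give the mean and spread, describing it as a semiquantitative, roughly twofold reduction in vector RNA packaged per unit of Gag.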